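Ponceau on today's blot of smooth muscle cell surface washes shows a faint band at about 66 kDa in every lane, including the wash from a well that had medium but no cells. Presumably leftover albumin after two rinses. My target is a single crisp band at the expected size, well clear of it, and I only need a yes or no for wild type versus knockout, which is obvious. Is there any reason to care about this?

No, not for this experiment. A faint 66 kDa band that also appears in the well without cells is almost certainly albumin from the medium. It sticks to plastic, and a little routinely survives two rinses. It is well clear of your target and present in every lane, so it doesn't explain the difference between wild type and knockout.

Keep the result and carry on with the same protocol. Extra rinses would gain you little and could wash away loosely bound target. Save the Ponceau image with the blot, and just don't use the albumin band as a loading control, since it reflects medium carryover rather than how many cells you sampled.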